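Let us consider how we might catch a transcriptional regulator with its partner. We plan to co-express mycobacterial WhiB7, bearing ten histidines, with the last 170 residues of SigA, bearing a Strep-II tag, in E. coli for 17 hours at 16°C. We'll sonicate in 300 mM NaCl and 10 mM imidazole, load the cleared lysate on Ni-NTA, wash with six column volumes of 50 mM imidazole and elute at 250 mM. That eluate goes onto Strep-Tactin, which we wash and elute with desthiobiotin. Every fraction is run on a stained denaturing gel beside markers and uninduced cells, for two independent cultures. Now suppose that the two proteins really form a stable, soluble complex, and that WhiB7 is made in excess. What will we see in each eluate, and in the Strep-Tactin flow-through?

Our gel reports polypeptide size and amount, so the evidence for a complex comes from which bands travel together through the columns. Let's ask what we would see with no interaction. WhiB7 would bind nickel, the SigA fragment would wash away, and the final eluate would be essentially empty.

Could SigA stick to nickel by itself? A trace might, but it has no histidine tag, and we load in 10 mM imidazole and 300 mM salt before washing at 50 mM. Substantial retention is unlikely. Even if it happened, it would give us SigA alone in the final eluate. To mimic a complex, WhiB7 would also have to stick independently to Strep-Tactin in comparable amounts, which is much less likely still.

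Could something else supply the bands? Host proteins such as SlyD can survive nickel purification and run near the SigA fragment, but they should pass through Strep-Tactin. The biotinylated host protein BCCP also runs nearby, but should mostly have been lost at the nickel step. Neither would plausibly give us two strong, induction-dependent bands after both columns.

So in the nickel eluate we expect both proteins, with WhiB7 in molar excess and a few contaminants. Tagged WhiB7 should run at roughly 12 to 16 kDa, depending on the construct, and the SigA fragment at roughly 20 kDa or a little above. The Strep-Tactin flow-through should contain the surplus soluble WhiB7 and those contaminants, with little or no SigA provided we stay within the resin's capacity. The desthiobiotin eluate should contain both proteins, cleaner and at about one to one, although the smaller WhiB7 may stain more faintly. WhiB7 in the flow-through is just what its excess predicts and does not mean that the complex is falling apart.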